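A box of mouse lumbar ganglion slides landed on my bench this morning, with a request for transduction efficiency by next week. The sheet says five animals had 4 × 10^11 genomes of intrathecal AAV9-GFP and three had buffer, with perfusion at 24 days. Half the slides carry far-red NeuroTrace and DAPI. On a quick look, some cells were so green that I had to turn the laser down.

That brightness makes me wary of letting NeuroTrace define every neuron. Heavy expressers can lose their Nissl signal, possibly through disturbed protein synthesis, so I would be selectively discarding positives.

I need two passes on coded images. With GFP hidden, I will outline stained neurons that show nuclei, giving N. Then I will reveal unsaturated GFP and add convincing nucleated neurons outside those outlines, keeping doubtful ones apart. One threshold from the buffer animals will give me P positives in the first set and A in the second. Each mouse gets two figures, 100 × P/N and 100 × (P + A)/(N + A). The correction is not validated, and only counting will tell me whether the gap matters.

Neither pass finds neurons that have already died. I will therefore record packed clusters of small nuclei as possible satellite cell nodules, grade adjacent hematoxylin and eosin sections blind, and check neuron numbers and sizes against the buffer group. If there are lesions, I will report them and label my axis "percent of surviving neurons."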